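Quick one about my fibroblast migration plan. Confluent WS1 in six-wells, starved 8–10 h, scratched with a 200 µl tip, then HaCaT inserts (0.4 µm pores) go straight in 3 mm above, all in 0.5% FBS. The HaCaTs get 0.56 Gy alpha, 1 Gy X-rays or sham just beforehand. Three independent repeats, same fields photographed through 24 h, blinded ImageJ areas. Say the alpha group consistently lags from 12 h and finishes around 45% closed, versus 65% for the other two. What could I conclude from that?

The main alternative to consider is that scratches fill by division as well as movement, so the alpha group might just be proliferating less. For that to explain 45% versus 65%, division would have to supply nearly a third of the control closure and be completely blocked in the alpha group. Your fibroblasts are confluent, starved and kept in 0.5% FBS, and normal fibroblasts leaving quiescence generally need most of a day or longer to divide. Keratinocyte factors may stimulate a little cycling, but a lag already visible at 12 h is too early for that to be the main cause. An EdU count would confirm this if a reviewer asks.

I would also consider handling, since alpha particles travel so little distance that irradiation often means draining the medium or using a thin support. A long drained period could stress the HaCaTs independently of dose. Provided your sham goes through the same steps, that is covered, and nothing you describe suggests otherwise. The fibroblasts themselves are never irradiated, and the 0.4 µm membrane and 3 mm gap keep the two cell types apart.

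You could conclude that HaCaT cells given 0.56 Gy of alpha particles slow the migration of unirradiated WS1 fibroblasts through a medium-borne bystander effect, reducing 24 h closure by about 20 percentage points, or roughly 30% in relative terms. Cells given 1 Gy of X-rays have no detectable effect under the same conditions. That is consistent with a dependence on radiation quality, although one dose of each doesn't show that X-rays could never do it. The experiment also leaves open whether the signal is a soluble factor or small vesicles, and whether the HaCaTs release more of an inhibitor or less of a stimulant.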